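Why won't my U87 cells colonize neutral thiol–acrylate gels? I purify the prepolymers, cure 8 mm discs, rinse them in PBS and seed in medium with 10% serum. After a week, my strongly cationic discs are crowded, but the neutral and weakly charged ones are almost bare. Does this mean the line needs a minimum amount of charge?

Most people would add more cationic monomer, but that can hide the problem. Rinsed gels can suppress colonization despite purified prepolymers, and high charge masks this. Leachable residues are the likely, though unproven, cause.

Dialyze cured discs of every formulation against excess water for several days, changing it daily. Disinfect for one hour in 70% ethanol, wash three times in sterile PBS and equilibrate in medium. Seed alongside rinse-only and ethanol-only discs, then compare cationic-to-neutral density ratios. If neutral discs recover and the ratio nears one, your cells do not need the charge.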